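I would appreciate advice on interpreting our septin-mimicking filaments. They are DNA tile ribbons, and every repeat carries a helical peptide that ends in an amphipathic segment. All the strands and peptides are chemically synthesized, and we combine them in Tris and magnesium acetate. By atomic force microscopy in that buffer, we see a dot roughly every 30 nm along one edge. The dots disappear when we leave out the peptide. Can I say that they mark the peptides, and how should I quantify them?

A repeating dot that disappears with a binding segment can be either the segment or something it has picked up. That matters for real septins purified from bacteria, which can apparently keep host lipid through detergent, salt and affinity columns. Your components are all synthetic and were mixed in a simple buffer, so there was no membrane for them to take lipid from. You can read the dots as marking the peptides, with no lipid analysis.

To quantify them, draw a height profile along the decorated edge of each well-separated ribbon. Set a detection threshold from the height variation of the peptide-free ribbons, imaged at the same force, and apply it to both samples. Measure the distances between neighboring dots and compare them with your design. Gaps at whole multiples of the repeat usually indicate empty or undetected sites.

Report apparent occupancy as the number of dots divided by the number of designed sites, with its spread across independent assemblies. Scan gently, since the tip can push a flexible peptide aside.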